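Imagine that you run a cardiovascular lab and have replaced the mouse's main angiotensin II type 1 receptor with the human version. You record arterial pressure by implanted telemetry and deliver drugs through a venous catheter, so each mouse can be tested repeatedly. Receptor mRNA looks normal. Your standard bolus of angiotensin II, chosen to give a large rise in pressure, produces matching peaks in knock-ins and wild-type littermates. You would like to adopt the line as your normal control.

Those peaks show that the receptor can deliver a large response. They say little about how much hormone it needs.

Write the response as maximum × dose/(dose + ED50), where ED50 is the half-maximal dose. A k-fold loss of potency is most visible at √k times the wild-type ED50. Suppose k is nine. At three times the ED50, the equation gives 75% of maximum for wild types and 25% for knock-ins. Give fifty times more, and the gap shrinks to about five points. You can erase the defect just by choosing a generous dose.

First, keep angiotensin II as the agonist, because the mouse makes it. A synthetic substitute might activate both receptors equally even when the natural hormone does not.

Second, compare the two receptors' concentration-response curves in cells at matched expression, preferably by measuring G protein activation directly. That suggests how large a shift to look for.

Third, and this matters most, pilot three- to fivefold dose steps in wild types. Choose a dose near the smallest that reliably raises pressure. You cannot borrow this number from another receptor.

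Fourth, pair it with about five times as much angiotensin II. This is your positive control, and it distinguishes a receptor that needs more hormone from one that cannot respond.

Fifth, give vehicle and both doses in balanced order at a consistent time of day, allowing full recovery. Normalize to each animal's baseline and test the genotype-by-dose interaction, accounting for repeated measurements. Significance in just one genotype does not establish a difference.

A shortfall confined to the low dose indicates reduced sensitivity. If both doses fail, try a potent synthetic agonist and examine trafficking. If littermates miss the low dose, raise it, and if all responses are maximal, go lower. Finally, compare resting pressures, since these animals live on their own hormone levels.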